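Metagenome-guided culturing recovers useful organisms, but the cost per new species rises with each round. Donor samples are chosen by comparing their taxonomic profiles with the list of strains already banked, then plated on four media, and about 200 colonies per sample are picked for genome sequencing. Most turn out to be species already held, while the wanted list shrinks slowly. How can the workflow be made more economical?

The biggest saving is to identify colonies before genome sequencing them. Screen by MALDI-TOF against an in-house library built from your banked strains, and sequence only one or two per unfamiliar cluster. Without MALDI, use pooled, barcoded full-length 16S amplicons, keeping ambiguous matches because 16S merges some species.

Next, choose donors by the abundance of wanted species, since presence alone says little about recovery. At 0.1% of colonies, a target has only an 18% chance of appearing among 200 picks, compared with 87% at 1%. Favour samples with several abundant targets, and classify the bank and metagenomes with the same taxonomy.

Even with matching databases, a marker-based profiler such as MetaPhlAn can label a strain differently from its nearest whole-genome match, so a few wanted species may already be banked. Simulate reads from a few genomes per banked species, plus any unassigned ones, and profile each exactly as you did the donors. Where a species consistently gets another label, adopt it and update the wanted list. If results are mixed, profile every member.

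The same four media will also keep returning the same organisms. Pilot new conditions, sequence a sweep from each plate, and pick only from conditions that enrich targets, replating from frozen aliquots. Useful options include ethanol treatment for spore formers, antibiotics to suppress dominant groups, and mucin or rumen fluid. Incubate for two to three weeks and favour small, late colonies.

For stubborn targets, try dilution to extinction, helper strains, or specific PCR on colony pools, using their metagenome-assembled genomes to guide primers and substrates. Track cost per new species by donor and condition, and check culture collections first, as buying a strain is often cheaper than another round.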